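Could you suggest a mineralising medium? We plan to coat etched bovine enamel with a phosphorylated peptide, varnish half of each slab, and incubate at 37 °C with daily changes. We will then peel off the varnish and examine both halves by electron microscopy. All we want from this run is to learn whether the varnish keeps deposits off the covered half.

The quick choice is a concentrated buffer, which means driving growth hard, and hard driving often yields less of what is wanted. Gourd seeds soaked in bacteria carrying a gene-silencing vector, for instance, give fewer silenced seedlings when the suspension is dense, possibly through stress.

On enamel, strong supersaturation can leave coated and bare surfaces equally disordered, probably because mineral precipitates spontaneously. That misleads anyone who is judging a coating by the order of its crystals.

You, however, are judging a varnish. Your deposit may well be disordered, but a jumble beneath the mask reveals a leak just as aligned rods would.

Use an ordinary concentrated buffer, such as 2.58 mM calcium and 1.55 mM phosphate at pH 7.6, for three days. Then confirm that the exposed half carries mineral, and inspect the covered half, especially along its edge.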